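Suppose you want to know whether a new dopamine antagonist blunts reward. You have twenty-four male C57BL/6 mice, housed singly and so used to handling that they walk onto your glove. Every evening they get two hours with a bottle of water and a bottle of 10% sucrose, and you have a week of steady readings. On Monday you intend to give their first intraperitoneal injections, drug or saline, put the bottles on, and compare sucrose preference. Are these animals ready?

They may not be, because handling does not accustom a mouse to injection. Even saline can raise water drinking while sucrose drinking barely moves. Preference is sucrose divided by total intake, so it falls and looks like lost pleasure. Postpone Monday's dose and inject vehicle before the session every day, right up to dosing. The response tends to persist on alternate days and fade with daily injections. Proceed when water intake after injection returns to its uninjected range. Evidence for that schedule is thin, so let your own water readings decide.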